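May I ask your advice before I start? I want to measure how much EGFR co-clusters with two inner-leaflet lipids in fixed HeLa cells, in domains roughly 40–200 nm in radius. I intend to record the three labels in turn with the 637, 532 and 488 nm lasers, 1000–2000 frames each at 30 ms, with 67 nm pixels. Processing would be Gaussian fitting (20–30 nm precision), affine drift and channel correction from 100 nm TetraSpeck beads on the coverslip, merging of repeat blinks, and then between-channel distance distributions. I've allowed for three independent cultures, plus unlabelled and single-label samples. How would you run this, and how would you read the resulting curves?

Your time and length scales are the useful starting point. Each channel takes 30–60 seconds, so a cell takes roughly two to three minutes. A settled stage might drift tens of nanometres in that time, but bright beads can be localised to a few nanometres, and correction should leave roughly 10–20 nm. Your localisation precision already blurs cross-channel separations by about 28–42 nm per axis. Adding 15 nm in quadrature makes that 32–45 nm. Residual misalignment would need to approach 40 nm to seriously distort even your smallest domains, which is unlikely.

Sampling could also run short, since 1000–2000 frames may not capture every label. Random undersampling mainly adds noise to a normalised cross-correlation, however, so it limits outlining individual domains more than measuring average association.

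I would run it as planned, from red to blue to limit premature bleaching. Fix with paraformaldehyde plus a little glutaraldehyde to immobilise the probes, avoid detergent, and image flat basal membrane. Keep several unsaturated beads in view, track them throughout, and check registration on beads excluded from the fit. Use the single-label samples to set blink merging and measure crosstalk, and the unlabelled samples for background.

Divide each distance distribution by that expected for random positions within the same cell mask, since raw pair counts rise with distance. A flat curve at one means no detectable association. A short-range excess decaying towards one indicates co-clustering, with height reporting enrichment and width approximating domain scale, while values below one suggest exclusion. Compare the lipids over roughly 0–200 nm, treating sizes near 40 nm as resolution-limited.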